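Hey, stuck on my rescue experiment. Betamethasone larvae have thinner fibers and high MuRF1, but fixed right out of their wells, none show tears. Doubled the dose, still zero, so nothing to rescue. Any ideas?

My best bet is that the muscle is weakened but hasn't been loaded enough to tear. Thin fibers and high MuRF1 show that the drug is working, but larvae barely swim in wells. Go back to your original dose and add a challenge before fixing.

- Try heat first, which stimulates swimming. At the end of treatment, hold larvae awake in medium at 39 °C for 1 hour, then anesthetize and fix promptly. Don't warm them before dosing, which can protect fibers. These are starting values from dexamethasone, and heat also stresses proteins, so report tears as susceptibility under heat challenge.
- Pilot vehicle and betamethasone, each with and without the challenge, at about 20 larvae per group. Aim for mild damage in treated fish and almost none in controls, which leaves room to see rescue. Shorten the heating if larvae die or controls tear.
- Alternatively, use about 1% methylcellulose in embryo medium, with their usual drug, for 1 to 2 hours at 28 °C. Prod them at fixed intervals, then rinse and fix immediately. If nothing tears, try 0.6% overnight or a short spell in 2%.
- If they just sit still, use brief trains of electrical stimulation, which give more uniform contractions. Titrate to just below the level that damages controls.

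Tears only in the challenged, treated group would confirm hidden fragility. If that group is also clean, consider two other explanations:

- You may be missing deep lesions. Check that phalloidin reaches the deepest fibers, and look for retracted stumps at the myosepta. Fix in 4% PFA, permeabilize in 2% Triton for about 2 hours and avoid methanol. A known dystrophic line such as sapje makes a good positive control, and birefringence gives a quick check in live fish.
- Your regimen may cause atrophy without fragility. Try a day's longer exposure, aiming for at least two days, but if challenged fish still stay intact, stop chasing tears.

You also already have something to rescue. Fiber width, measured blind in the same somites and averaged per larva, is a good primary endpoint, supported by MuRF1 in unheated siblings and swimming performance. If you do score tears, check that your rescue treatment doesn't reduce movement during the challenge, because a sedative will look protective.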